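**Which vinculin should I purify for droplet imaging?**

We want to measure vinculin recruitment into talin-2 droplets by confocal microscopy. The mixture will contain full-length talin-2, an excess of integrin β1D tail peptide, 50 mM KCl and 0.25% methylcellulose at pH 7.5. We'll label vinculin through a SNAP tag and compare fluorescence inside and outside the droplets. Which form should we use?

**Best answer**

You're working with a protein held shut in two places. In such cases, releasing either hold can appear useless because the other keeps it closed. That matters when vinculin has to start condensation: N773A/E775A leaves one head–tail contact intact and fails to condense closed talin-2. You then need K944Q/R945Q/K1061Q as well, in the full-length protein.

Your talin, however, has its own activator. Excess β1D peptide opens and condenses talin-2, and those droplets recruit wild-type vinculin.

Use ordinary full-length wild type. Disrupting both contacts is a requirement for vinculin-driven condensation, and your peptide makes those mutations unnecessary. Premix the components, dilute into buffer with allowance for salt from the stocks, and measure enrichment at a fixed age, such as one hour.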